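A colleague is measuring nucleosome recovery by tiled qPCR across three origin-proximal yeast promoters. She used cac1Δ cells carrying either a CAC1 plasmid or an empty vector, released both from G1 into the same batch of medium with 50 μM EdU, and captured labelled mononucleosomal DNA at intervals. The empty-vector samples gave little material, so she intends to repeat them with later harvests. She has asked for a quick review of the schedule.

The low yield may come from the label itself. Empty-vector cells lack CAF-1 function, and an EdU dose tolerated by wild type can switch on their checkpoint and severely obstruct S phase. Later harvests would still contain stressed cells, and reading them by qPCR changes nothing about that. Apparent rescue of maturation could then be rescue of EdU tolerance. This sensitivity has only qualitative support, so she should examine DNA content and Rad53 phosphorylation with and without EdU.

For the repeat, both transformants should undergo density transfer, which does not alter DNA chemistry. She should grow them in selective medium with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until uniformly heavy, arrest for 90 minutes with alpha factor, and maintain arrest for another 60 in light medium. After release at 23°C without EdU, she should fix samples, digest with MNase and separate the purified DNA in CsCl (1.4 g per gram of Tris-EDTA).

Her existing primers can then compare dialysed heavy-light, replicated DNA with heavy-heavy DNA from the same digest. She should expect weaker enrichment and no access to DNA younger than about five minutes.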